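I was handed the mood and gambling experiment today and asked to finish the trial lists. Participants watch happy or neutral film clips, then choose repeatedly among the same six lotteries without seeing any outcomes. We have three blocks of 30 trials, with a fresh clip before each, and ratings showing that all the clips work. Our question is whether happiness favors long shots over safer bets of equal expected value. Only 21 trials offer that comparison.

My first instinct is seven per block, but that assumes each clip renews the effect on choosing. Our ratings can't tell me that. People can report just as much happiness after the third clip while their choices barely respond.

What would an even split cost me? If each block keeps a fraction λ of the preceding effect, I retain R = (1 + λ + λ²)/3 and need about 1/R² times the participants. At λ = 0.45, I lose nearly half the effect and need triple the sample. Even 0.7 nearly doubles it.

So all 21 go into block 1, alongside the fillers I really need. Secondary comparisons go afterward, and I'll note that they may understate mood effects. I'll preregister the first-block group contrast as our primary test.

Those retention values are only rough guides from thin evidence. To check them, I can repeat the long-shot pairs in later blocks of a pilot and plot the group gap by block and trial position. I'd want to see a stable gap before spreading them out.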